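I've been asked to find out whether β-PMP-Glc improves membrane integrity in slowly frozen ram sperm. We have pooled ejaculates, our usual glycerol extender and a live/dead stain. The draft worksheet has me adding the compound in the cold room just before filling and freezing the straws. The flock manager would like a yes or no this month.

That late, cold addition worries me. In red cells, it can make this compound worse than glycerol alone, whereas 5–10 minutes at room temperature makes it protective. I can't assume sperm share that window. I'll compare 0, 5, 10 and 30 minutes, cold and at room temperature, pairing each with identically handled extender controls, and choose by post-thaw staining. I'll also bracket the dose on both sides, since half a useful dose can hurt red cells. Following the worksheet alone, I might reject the compound because of how I added it.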